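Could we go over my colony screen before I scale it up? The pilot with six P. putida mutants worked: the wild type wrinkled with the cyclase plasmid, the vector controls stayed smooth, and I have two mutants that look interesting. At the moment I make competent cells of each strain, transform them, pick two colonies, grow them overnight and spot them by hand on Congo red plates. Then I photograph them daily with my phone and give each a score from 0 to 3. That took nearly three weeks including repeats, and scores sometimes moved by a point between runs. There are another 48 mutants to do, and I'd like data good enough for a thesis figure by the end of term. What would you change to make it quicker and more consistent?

I'd move to a 96-well format and replace scoring by eye with standardized photographs.

Skip competent cells by using triparental mating, provided your plasmid is mobilizable. It's also a cheap precaution: electroporation can rearrange pBBR1 plasmids carrying the cyclase gene rup4959, risking falsely smooth colonies, though other constructs may be fine. Mix each mutant with donor and helper, spot on LB overnight at 30°C, then streak on cetrimide agar with your plasmid's antibiotic. Otherwise, wash overnight cultures twice in 300 mM sucrose, electroporate and check several clones by plasmid digest. Patch about 50 colonies to catch mixed morphologies. Freeze two clones of each type per strain and plasmid, so repeats start from stocks.

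Spot 2 µL of OD-matched cultures with a multichannel pipette, about 2 cm apart. Put wild type with each plasmid on every plate and shuffle positions between runs. Agar moisture is a likely source of your drifting scores, so keep the medium batch, poured volume and drying time constant, along with incubation temperature.

Your phone is fine on a stand with fixed side lighting and locked exposure. Record the first day of wrinkling and measure the wrinkled fraction of each colony at one time chosen from your pilot. Blind scoring against reference photographs is a good fallback.

Try this for a week on your pilot strains, then run all 48 on three separate days. Confirm hits, including your current two, with a fresh mating, a digest of the recovered plasmid and a growth curve, since slow growers can look smooth. Allow about six weeks.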